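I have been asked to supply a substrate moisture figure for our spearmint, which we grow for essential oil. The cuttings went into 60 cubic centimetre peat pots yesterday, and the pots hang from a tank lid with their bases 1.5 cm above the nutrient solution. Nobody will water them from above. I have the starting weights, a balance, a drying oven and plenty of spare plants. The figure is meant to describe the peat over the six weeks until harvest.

My first thought was that peat hanging in air must dry out. But mint makes many fine roots, and once they reach the solution, surface tension can pull them together. The channels between them then act as a wick. As few as three clinging roots can hold a pot above 70% water by volume across a gap like mine, so assuming dry peat could put me 40 percentage points too low.

Is the lift plausible? Capillary rise is roughly h = 15/r, with both in millimetres. A wettable channel of radius 0.5 mm lifts water 30 mm, twice my gap. Connected peat approaches a suction of only 0.1 kPa per centimetre above the liquid, so it can nearly saturate if supply keeps up with losses.

What matters most, then, is sorting pots by their roots.

1. I will record the gap and pot height, and inspect the roots in place, since lifting them can create bundles.
2. I will classify each pot as having no roots in solution, separate roots, or a continuous wet bundle.
3. I will expect unconnected pots to dry, perhaps below 30%, and bundled pots to hold about 70% or more. Those with separate roots get no value until measured.
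4. I will sample each class present this week and again after establishment. Percent water is 100 × grams lost on oven drying / 60 cubic centimetres.
5. I will report each class's frequency and moisture, and whether roots made a capillary connection. One mean could hide both extremes.
6. I will separate a few bundles and see whether those pots dry relative to undisturbed neighbours.

I will also compare plant weights between classes, because very wet peat holds little air, although compaction could also explain growth differences. The expected percentages rest on thin evidence from another crop, so I cannot assume that every mint pot will end up wet.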